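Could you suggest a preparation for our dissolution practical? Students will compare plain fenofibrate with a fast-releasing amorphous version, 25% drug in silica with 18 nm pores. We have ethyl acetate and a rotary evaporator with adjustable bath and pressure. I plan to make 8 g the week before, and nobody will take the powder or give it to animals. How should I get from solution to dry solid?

Pharmaceutical limits on residual solvent needn't drive your choice, since nobody will be dosed.

What matters is that your solute must find its way into a carrier while its solvent disappears. A cool solution saturates early, which probably lets crystals form before uptake is complete. If you pick the customary 40 °C under vacuum, you risk some fenofibrate crystals and markedly slower release, so the class could underestimate what an amorphous drug can do.

Evaporate at the atmospheric boiling point instead. Dissolve 2 g of drug in 100 mL of ethyl acetate and add 6 g of silica. With the system vented, rotate at about 50 rpm and let it boil at 77 °C until no liquid is visible, which takes up to half an hour. Only then go below 10 mbar for 30 minutes. Check the powder by calorimetry and diffraction, and run the students' dissolution test once yourself before the class.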